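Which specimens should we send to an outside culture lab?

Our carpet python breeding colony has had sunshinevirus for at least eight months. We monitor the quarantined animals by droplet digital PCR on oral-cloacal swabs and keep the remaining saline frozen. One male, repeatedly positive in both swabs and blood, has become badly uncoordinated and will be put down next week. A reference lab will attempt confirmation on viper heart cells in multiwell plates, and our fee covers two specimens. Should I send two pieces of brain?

Sort all his swabs by viral copies per microlitre, corrected for dilution, and send the frozen fluid from the highest. Digital PCR serves for this ranking just as qPCR does. Include the oldest tubes, because shedding varies and often weakens late in infection, and swab him several more times this week. Nobody has established a copy number that guarantees growth.

Ask the lab to vortex, clarify and filter the fluid through 0.45 µm, then culture it with antibacterial and antifungal agents. That makes a dirty specimen usable. Your second submission should be liver and kidney, to be pooled, homogenised and clarified.

Put the brain in formalin. In long-infected pythons it usually shows lesions yet is a poor source of culturable virus, so you could waste the whole fee on it.

Request roughly weekly passages, uninfected controls, checks for syncytia and PCR confirmation of the supernatant. This advice rests on little evidence, so hold back his next strongest swab to check a negative result. Failure to grow virus would not clear him.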